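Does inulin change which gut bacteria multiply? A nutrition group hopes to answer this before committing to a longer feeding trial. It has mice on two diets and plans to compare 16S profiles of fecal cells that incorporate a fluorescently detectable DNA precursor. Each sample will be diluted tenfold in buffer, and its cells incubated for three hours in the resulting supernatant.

Observed positives comprise background plus cells that incorporate the precursor during incubation, so true signal is f = sample fraction − clicked no-precursor fraction. Diluted supernatant apparently cannot support replication, leaving f near zero. Comparing diets would then compare two backgrounds.

To obtain signal, mix each supernatant 1:1 with reduced BHI containing hemin, and label anaerobically with 20 µM EdU for three hours at 37°C. Evidence across diets is lacking, so confirm that both groups label about as well as in pure broth. Since broth enables the signal, any dietary difference concerns replication potential in that mixture.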